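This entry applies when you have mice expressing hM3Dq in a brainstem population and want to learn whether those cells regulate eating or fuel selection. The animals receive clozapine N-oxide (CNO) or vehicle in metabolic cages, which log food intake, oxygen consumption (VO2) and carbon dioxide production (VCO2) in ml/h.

1. Allow three acclimation days and three baseline days. Log room temperature, because cool housing favours torpor.
2. **Test vehicle and 0.03, 0.1, 0.3 and 1 mg/kg CNO.** The customary 1 mg/kg can cause torpor-like suppression that imitates appetite and fuel effects. Receptor-negative controls cannot exclude this.
3. Take body temperature beforehand and at 2 and 24 hours to detect cooling.
4. Plot expenditure hourly, because daily averages conceal brief dips. In kcal/h, it equals (3.941 × VO2 + 1.106 × VCO2)/1000.
5. Calculate respiratory exchange ratio (RER), VCO2/VO2, and fat oxidation, 1.67 × (VO2 − VCO2) mg/h, because fat's share and amount can diverge.
6. **Adopt the lowest effective dose that preserves temperature and expenditure.** This may be 0.03 mg/kg, but thresholds are poorly mapped, so titrate every preparation. Report higher doses separately, or all effects together if inseparable.
7. Repeat in daytime against vehicle, removing food an hour beforehand, because eating less itself lowers RER.
8. Test conditioned taste avoidance before claiming satiety, because sickness can occur without cooling.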